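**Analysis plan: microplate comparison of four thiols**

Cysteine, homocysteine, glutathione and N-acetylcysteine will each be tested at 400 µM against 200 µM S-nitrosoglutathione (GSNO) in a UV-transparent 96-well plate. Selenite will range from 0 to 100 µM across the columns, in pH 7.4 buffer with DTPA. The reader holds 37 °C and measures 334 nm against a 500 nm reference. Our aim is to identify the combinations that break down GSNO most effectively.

Read every well repeatedly from the moment thiol is added, and judge breakdown at that well's lowest signal. Measure GSNO alone first, then collect 334, 480 and 500 nm every 30 seconds for 30 minutes. Start only as many wells as the reader can revisit that quickly.

A single final read could put the best combinations near the bottom. With cysteine and around 10 µM selenite, GSNO may last only five minutes or so. Other absorbing material then accumulates and levels off, and the reference wavelength does not cancel it. A spent well can appear only half reacted.

For each well, use buffer-blanked A = A334 − A500 to compute (A_start − A_min)/A_start, and list the time of the minimum. Flag any upturn in A or raw A480, and report those fractions as lower bounds. Scan matching wells over time to see whether the GSNO band vanishes.

Rank combinations by b from A(t) = c + a·exp(−bt), fitted to the descent only. Timing varies with thiol and dose, so extend any run that is still falling.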